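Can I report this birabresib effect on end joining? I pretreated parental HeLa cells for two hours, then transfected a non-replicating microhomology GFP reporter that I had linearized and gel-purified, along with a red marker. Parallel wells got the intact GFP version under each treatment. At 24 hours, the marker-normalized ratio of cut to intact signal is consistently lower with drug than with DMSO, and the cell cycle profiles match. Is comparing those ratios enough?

Best answer: Rejecting this result just because it involves a BET inhibitor would waste a sound measurement. The worry applies to integrated reporters such as EJ2-GFP, where a drug can raise fluorescence without I-SceI and mask inhibition. Those assays need drug-treated wells lacking the nuclease. Your parental cells have no integrated cassette, and you cut the substrate beforehand, while the intact plasmid accounts for expression changes.

Go ahead and multiply each ratio by 100, then compare drug with DMSO across replicates. Report reduced microhomology-mediated repair of plasmids, which suggests but does not establish the same effect in chromosomes.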